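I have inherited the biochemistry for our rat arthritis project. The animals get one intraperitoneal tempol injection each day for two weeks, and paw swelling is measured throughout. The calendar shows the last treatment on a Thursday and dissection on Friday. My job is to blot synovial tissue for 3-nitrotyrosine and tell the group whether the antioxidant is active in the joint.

That overnight gap worries me. In imiquimod-inflamed mouse skin, tempol pushes this signal down within half an hour, yet it is fully back a day later despite improved pathology. If joints behave similarly, Friday's blot could be flat with a perfectly active drug.

I need to count from the injection. The skin evidence is slim and may not transfer to rats, so I will pilot 30 minutes, four hours and just before the next dose. Each time needs its own arthritic vehicle controls, and I need healthy rats to establish that arthritis raises the signal at all.

I will measure paws before dosing, space the injections to suit my dissection speed, and freeze each sample immediately. Then I will extract in 2% SDS with protease inhibitors, run about 50 µg, and divide the whole lane by a loading control.

The main harvest will use whichever interval shows clear suppression. If only the early samples respond, I will call the effect transient and state when I measured it.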